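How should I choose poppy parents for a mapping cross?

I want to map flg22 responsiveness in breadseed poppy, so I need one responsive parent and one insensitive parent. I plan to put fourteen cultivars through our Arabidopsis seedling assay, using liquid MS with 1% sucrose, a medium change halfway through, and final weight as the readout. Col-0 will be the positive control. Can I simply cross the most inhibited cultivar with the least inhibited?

That ranking could have you crossing two responsive parents. In refreshed sucrose medium, most responsive poppy cultivars show no clear inhibition, and the odd one responds erratically. Col-0 will still work, but that only verifies your peptide.

Leave the sucrose out of the treatment medium and skip the medium change. It is not established which change matters, so make both.

Raise seedlings for 2–5 days on solid MS with vitamins and 1% sucrose, at 23–25 °C with 16-hour days. Transfer them to 24-well plates containing 500 µL per well of sucrose-free liquid MS with vitamins, plus 5 µM flg22 or water. After 5–7 days, weigh at least eight per treatment, then repeat independently. Responsive cultivars should finish about a quarter lighter than their own water controls.

Test any remaining negatives for a reactive oxygen burst, with luminol on adult leaf discs or Amplex Red on seedling roots. Accept an insensitive parent only if it fails both the growth and burst tests with active peptide, and hold off on the cross until you have one.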